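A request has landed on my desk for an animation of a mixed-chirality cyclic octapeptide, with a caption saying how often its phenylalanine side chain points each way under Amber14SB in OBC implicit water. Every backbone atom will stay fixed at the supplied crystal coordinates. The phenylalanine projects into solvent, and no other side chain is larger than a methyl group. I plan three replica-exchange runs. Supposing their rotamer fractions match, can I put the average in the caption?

Matching runs mislead when they all sit behind the same barrier. That is a real problem in predicting the backbone of a free cyclic peptide in implicit solvent. Ring closure couples the torsions, leaving a basin can require neighboring angles to flip together, and repeats can agree on a non-native fold.

Here, though, the backbone is fixed. The simulation never chooses a fold, so neither slow ring rearrangement nor a solvent preference for the wrong fold can enter the answer. What moves is one exposed side chain with uncrowded neighbors, and it changes rotamer readily on the simulation's timescale. The caption also asks for the fractions under one named model, so that is the model to run. The ordinary procedure fits.

1. I'll build the peptide from the supplied coordinates with Amber14SB and OBC, freeze the backbone, and minimize the remaining atoms.

2. I'll launch the three runs with independent seeds. Each gets eight replicas from 300 to 455.5 K, exchanges every 1 ps, and 100 ns per replica, which is ample for this motion.

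3. I'll remove the first 10% as equilibration and collect the frames at 300 K.

4. For every frame, I'll measure the phenylalanine χ1 angle and assign it to the nearest of the wells at −60°, +60° and 180°. Each fraction is the count in that well divided by the number of frames retained.

5. I'll average each fraction over the three runs and divide the standard deviation between runs by √3 to get its standard error.

6. I'll pick representative frames from each well for the animation.

Agreement among these runs has its usual meaning, which is that the fractions are well determined for the requested model. The caption will give the three averages and their standard errors as the Amber14SB/OBC populations on the crystal backbone at 300 K.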